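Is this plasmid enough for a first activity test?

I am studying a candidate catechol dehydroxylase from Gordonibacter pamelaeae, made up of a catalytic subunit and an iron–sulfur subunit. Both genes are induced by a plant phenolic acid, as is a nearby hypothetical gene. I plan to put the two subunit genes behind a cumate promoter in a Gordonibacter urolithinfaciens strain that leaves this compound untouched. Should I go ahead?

Best answer: Yes, build it as planned. Subunit-only inserts cause trouble when Eggerthella-type dehydroxylases move into Gordonibacter, because those enzymes rely on their own accessory genes, some with unpromising annotations. That situation calls for transferring the entire co-induced cluster. Yours is a two-subunit Gordonibacter enzyme, a type that can be expressed without bringing such a set along, so the induced neighbor is no reason to enlarge your first construct. Induce with cumate, add the substrate, and check for product by LC–MS/MS alongside an empty-vector control.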